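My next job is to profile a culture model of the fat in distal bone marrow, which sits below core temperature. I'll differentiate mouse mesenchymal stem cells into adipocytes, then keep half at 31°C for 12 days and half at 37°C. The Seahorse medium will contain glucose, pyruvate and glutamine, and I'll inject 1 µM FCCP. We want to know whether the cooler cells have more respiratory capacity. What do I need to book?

I need two runs, one at 31°C and one at 37°C, with both culture groups on each plate. Under these conditions, cool-adapted adipocytes reach a higher FCCP maximum than controls when measured at 31°C, but the difference vanishes at the usual 37°C. Their basal rate stays about 2.5-fold higher either way, so the warm plate alone would tempt me to write "same capacity, less reserve." I'll subtract the rate left after rotenone and antimycin, compare the groups within each run, and put the assay temperature beside every maximum in the profile.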